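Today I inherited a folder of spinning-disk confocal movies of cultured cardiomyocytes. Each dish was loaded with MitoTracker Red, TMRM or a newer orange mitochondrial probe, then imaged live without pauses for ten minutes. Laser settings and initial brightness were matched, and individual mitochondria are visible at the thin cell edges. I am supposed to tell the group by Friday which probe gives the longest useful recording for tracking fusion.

My first thought is to average each cell, but what would I be counting? Illuminated mitochondria can release dye into the endoplasmic reticulum (ER), where it still shines. A spinning disk can cause that damage too. A cell could hold steady, or brighten, while the objects we track fade.

So I need intensity within mitochondria. They move and dim, which means recalculating an Otsu threshold for each frame of a lightly smoothed copy. I will inspect masks throughout and stop wherever they admit ER or lose faint mitochondria.

From the untouched images I will take means for the mask (M), cell (C) and empty background (B). My ranking will rest on [M(n) − B(n)]/[M(1) − B(1)] at frame n, summarized by frames to 20% loss and the final value. If the equivalent C curve sits higher, I will suspect leakage and check with an ER marker.

I will log fluorescence outside mitochondria and mitochondrial widening separately. This masking recipe is not a validated standard, so I should nudge the thresholds and see whether the order holds.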